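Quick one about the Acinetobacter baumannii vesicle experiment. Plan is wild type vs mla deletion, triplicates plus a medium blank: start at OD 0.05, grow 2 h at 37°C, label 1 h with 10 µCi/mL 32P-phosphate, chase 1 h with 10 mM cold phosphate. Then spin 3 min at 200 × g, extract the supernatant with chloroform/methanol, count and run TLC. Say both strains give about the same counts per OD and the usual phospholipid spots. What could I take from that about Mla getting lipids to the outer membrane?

Let's start with what the counter sees: any chloroform-soluble 32P left in the supernatant. We want that to be shed outer membrane, so what else is there? Lysed cells could contribute inner membrane, but probably only a small fraction of a young culture lyses.

Intact cells are the much bigger worry. A micron-sized bacterium sediments at very roughly a millimetre or less in 3 minutes at 200 × g, so most cells stay suspended. We then extract both their membranes, and vesicles, perhaps a few percent of the total lipid, are swamped. The medium blank cannot reveal this.

Now imagine that no labelled lipid reached the outer membrane at all. It would still be made at the inner membrane and extracted, giving similar counts per OD and the usual spots.

So we could conclude only that the strains label their total phospholipid similarly, and nothing about Mla transport. We should pellet at about 10,000 × g for 10 minutes, filter at 0.22 µm, confirm cell removal by plating, and ultracentrifuge the vesicles, checking for an inner membrane marker. Because shedding itself can change in mla mutants, testing transport really calls for following label in separated inner and outer membranes through the chase.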